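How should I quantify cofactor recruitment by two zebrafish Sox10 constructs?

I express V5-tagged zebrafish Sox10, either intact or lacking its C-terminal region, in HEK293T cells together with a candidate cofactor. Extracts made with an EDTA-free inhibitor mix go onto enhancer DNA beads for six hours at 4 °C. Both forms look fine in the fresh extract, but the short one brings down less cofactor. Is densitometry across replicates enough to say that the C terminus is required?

Not yet, because fresh extract cannot tell you whether the short form was still present at hour six. Truncated proteins can be selectively degraded during cold binding, and ordinary mixes are poor proteasome inhibitors. Replicates would just reproduce that artifact.

Set up both forms with your usual mix plus either fresh MG-132 (20 µg/mL, about 42 µM) or matching DMSO. At the beginning and end, take some of the resuspended reaction, beads and all, and probe for V5 and the cofactor. Calculate survival = ending signal / beginning signal. Do run this check, because the remedy rests on limited experience with Oct4 and may be unnecessary for Sox10.

If the drug helps, use it in every extract, control, diluent and binding buffer. Compare recruitment only once survival is close to one for everything, shortening the incubation if needed.

Then, at matched Sox10 recovery, report cofactor bound/input minus bound/input from cofactor-only cells. If the constructs leave you with very different cofactor inputs, express it separately and add equal portions. Check your enhancer fragment too, since single and paired sites may recruit partners differently.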